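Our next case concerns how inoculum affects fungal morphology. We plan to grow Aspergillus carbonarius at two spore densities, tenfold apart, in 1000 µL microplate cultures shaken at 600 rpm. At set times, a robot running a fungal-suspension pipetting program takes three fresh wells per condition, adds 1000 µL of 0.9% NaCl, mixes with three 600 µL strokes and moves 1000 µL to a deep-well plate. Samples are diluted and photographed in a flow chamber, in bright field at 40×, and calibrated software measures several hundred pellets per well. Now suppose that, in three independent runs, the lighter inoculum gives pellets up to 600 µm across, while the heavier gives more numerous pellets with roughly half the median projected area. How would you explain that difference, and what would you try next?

Let's turn area into material first. Half the projected area means about 0.7 times the diameter and, for similar round pellets, 0.35 times the volume. Roughly three times as many pellets would then hold the same biomass. That is reasonable for tenfold more spores, since Aspergillus spores aggregate and many contribute to each pellet.

Now suppose we were wrong despite good calibration and three matching runs. We would look at the pipetting, which happens before any image is taken. Could it have broken the pellets? To create our result, it would have to split much of the heavy-inoculum population while sparing the larger pellets. Three mixing strokes and a transfer are brief handling for entangled hyphae already grown at 600 rpm. We might lose some loose fringe, but larger pellets are generally more exposed to breakage, which would narrow the difference.

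Could settling or the tip opening bias our sample? Both would mainly remove large pellets, again narrowing the gap, and we are recovering pellets up to 600 µm. Neither is a likely source of a twofold difference.

We therefore read this as a real inoculum effect. More spores establish more growth centres, which share the same nutrients and oxygen, so each pellet stays smaller. Next we would try intermediate and more extreme spore densities, image early aggregation, and follow pellet number, dry mass and residual sugar over time. Similar final biomass divided among more pellets would support resource sharing, while comparing at matched sugar consumption would separate inoculum effects from culture stage.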